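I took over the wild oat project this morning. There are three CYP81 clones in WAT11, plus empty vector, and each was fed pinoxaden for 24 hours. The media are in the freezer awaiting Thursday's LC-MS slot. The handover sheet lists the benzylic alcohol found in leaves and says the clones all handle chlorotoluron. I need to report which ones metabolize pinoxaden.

I should expect the acid after so long. Reductases can return aldehyde to alcohol, but the effectively irreversible step to acid can empty both pools, so the leaf metabolite may be absent. Allowing for ester loss, I'll target m/z 347.160 first, then 333.181 and 331.165. Even a small acid peak counts if it exceeds empty vector and fragments correctly. Any blank clone goes into a microsomal assay, since chlorotoluron turnover cannot validate a pinoxaden negative. Equally, blank microsomes won't cancel a confirmed product from cells.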